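When you purify plant cell walls for protein extraction, the extract can brown severely even with dithiothreitol (DTT) present. With tips of five-week-old Marchantia polymorpha thalli processed at pH 4.6, extracts turn dark brown to nearly black, and DTT alone does not solve this. Counting on later cleanup is risky, because an Econo-Pac 10DG desalting column does not remove the dark material.

The browning probably arises because phenolics stay in the walls and are oxidized, possibly by the abundant polyphenol oxidases and peroxidases.

Grinding these tips in a mixture of tris(2-carboxyethyl)phosphine (TCEP), DTT and polyvinylpolypyrrolidone (PVPP) gives light brown extracts suitable for proteomics. TCEP is a likely reason for the improvement, but not an established one, since total reductant, timing or PVPP may also contribute. One possible explanation is that TCEP stays active in acid, where little DTT is in its reactive form. Another is that TCEP hydrochloride acidifies the weak buffer enough to slow oxidation.

Try the whole mixture on a small scale before varying its parts.

1. Prepare 5 mM sodium acetate, pH 4.6, with 0.4 M sucrose, protease inhibitors and PVPP (1% is a conventional starting point). For the full mixture, add 20 mM DTT and 10 mM TCEP before breaking the tissue.
2. Split one batch of your oldest tissue into duplicate grinds with equal PVPP and timing. Allow several grams each, as five-week-old tips yield only about 20 µg of protein per gram of fresh tissue. Compare 20 mM DTT, 30 mM DTT and the full mixture, all adjusted to pH 4.6 after the additions. Also include the full mixture without readjustment, and measure its pH.
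3. Purify the walls, extract with salt and compare extract colors. If only the two TCEP conditions stay pale, TCEP itself helps. If 30 mM DTT also works, more reductant is enough. If only the unadjusted mixture works and its pH is lower, acidity is implicated. If all darken, the recipe does not transfer to your material.
4. Check protein yield and look for distinct, reproducible SDS-PAGE bands. A remaining light brown color is acceptable.

Followed by the usual salt extraction and desalting, the mixture gives usable extracts from Marchantia thalli aged two to five weeks. Don't assume that the need for it carries over to young thalli, neutral buffers or other species.

If your usual buffer or DTT alone gives pale extracts and good protein, keep it. If extracts darken, try the full mixture from the first grind, and scale up the condition that stays pale and gives enough protein with clear bands.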